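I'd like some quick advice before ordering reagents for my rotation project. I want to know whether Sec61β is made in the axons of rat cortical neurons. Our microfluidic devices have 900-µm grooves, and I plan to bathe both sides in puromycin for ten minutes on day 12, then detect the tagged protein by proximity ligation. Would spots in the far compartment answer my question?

Not by themselves. In nine-day rat cortical cultures, somatic puromycin alone gives axonal Rtn-1C signal across 750-µm grooves in 15 minutes. Your protein and settings may differ, but don't assume they prevent this. Start by treating only the axons, using 1.8 µM for 15 minutes, then fix straight away. For background, pretreat other axons with 40 nM emetine for 90 minutes. Give a sister device a soma-only pulse, and image both sides of each to measure crossover. Conclude local synthesis when axon-only spots exceed background and the somata stay essentially empty.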